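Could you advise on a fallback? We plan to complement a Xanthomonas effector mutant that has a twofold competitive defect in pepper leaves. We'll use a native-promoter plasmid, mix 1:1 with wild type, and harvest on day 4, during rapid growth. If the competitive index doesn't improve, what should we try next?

Your verdict would hang on one early observation, when something merely delayed looks just like something absent. Toxoplasma parasites with faulty mitochondrial DNA repair can survive a drug yet be counted dead, because they need extra days to clear visible patches in host cells. Your complemented strain might also be late, and you would discard a working plasmid.

Try later harvests before recloning. With Pseudomonas syringae in bean, even native-promoter rescue can be missing at day 4 and look complete at day 14. The evidence is thin, so for pepper this is only a suspicion. Sample again at the start of the wild-type plateau and well into it, making the latter your primary endpoint. Include the uncomplemented mutant throughout, since rescue counts only while it remains attenuated.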